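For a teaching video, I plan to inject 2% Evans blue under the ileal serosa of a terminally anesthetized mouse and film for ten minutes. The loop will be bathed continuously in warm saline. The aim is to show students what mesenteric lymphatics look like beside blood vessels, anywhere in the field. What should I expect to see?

Cooling and drying can slow lymph flow, but your saline takes care of both.

A freely spreading dye does raise another question, because once colour moves beyond its starting point, you can't say where a stained vessel collected it. At 2%, Evans blue makes a segment's drainage look broader than it is. Matching a segment to its node calls for Chinese calligraphy ink, which stays local and, unlike India ink, drains.

You, however, are assigning nothing to a segment, and any filled lymphatic will serve. Blue dye works well for that. Expect blue channels alongside the mesenteric blood vessels within minutes, with colour extending along the gut and into the nodes. Go ahead with the Evans blue.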